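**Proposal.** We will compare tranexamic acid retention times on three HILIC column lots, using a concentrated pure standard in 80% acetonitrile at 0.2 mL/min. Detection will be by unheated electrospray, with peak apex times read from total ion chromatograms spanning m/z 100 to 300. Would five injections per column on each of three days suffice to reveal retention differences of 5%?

**Review.** The detector here transforms what it detects, and such steps can redistribute a compound among forms, making the expected one read low. For this drug, faster flow and more nebulizing gas favour the acetonitrile adduct at 199.3 over the protonated ion at 158.2, probably partly through incomplete desolvation. A trace assay watching only 158.2 loses considerable sensitivity.

The adduct may well dominate here too. However, it arises after the drug has left the column, and both ions fall within the scan. Their proportions cannot alter retention, which is all that you are measuring.

The replication is reasonable, given ordinary retention repeatability of around 1%. Equilibrate each column fully, share one eluent batch within each day and rotate the column order. Compare the daily mean retention times, treating day as a block.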